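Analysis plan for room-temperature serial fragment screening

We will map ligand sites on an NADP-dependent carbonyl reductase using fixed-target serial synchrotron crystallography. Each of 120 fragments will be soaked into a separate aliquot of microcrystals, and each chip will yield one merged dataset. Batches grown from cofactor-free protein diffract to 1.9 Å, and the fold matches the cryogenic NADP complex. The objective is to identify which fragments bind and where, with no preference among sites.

Protein state. The screen will default to microcrystals grown with saturating NADP. Hits will be called with PanDDA, which requires the unbound density to be locally reproducible across datasets. Cofactor-binding loops left unsupported may adopt different conformations in different batches or soaks and overwhelm the analysis with false events. Merging many crystals does not remove systematic differences between chips, and good diffraction with a matching fold does not exclude them. We accept losing the NADP pocket, whose ligands would probably be unselective.

Local comparison. We will inspect both existing structures for absent residues, poor density and elevated B-factors near the cofactor. Ordering by NADP, or an ambiguous result, will confirm the default.

Sample preparation. NADP will be added before batch crystallization, initially at 5 mM. We will adjust it until L/(L + Kd) exceeds 0.95, where L is free NADP after mixing with precipitant. No substrate or inhibitor will be included.

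Soak validation. One aliquot will undergo the full solvent exposure and chip loading without fragment. If cofactor density or loop order weakens, NADP will be added to the soaking and loading solutions.

Pilot. We will analyze about 40 independently merged solvent-only datasets spanning the batches, together with several fragment datasets. Events recurring on the same loops in controls will be treated as heterogeneity. We will first complete the ground-state model, then revisit the protein state if they persist. The library will proceed only once the background is clean.

Hit assessment. A hit will require event density consistent with the soaked compound. Adjacent unexplained density will be examined for fragment-stabilized conformations. Inhibition will be measured separately.

Limits. Direct support for preferring the holo form is sparse, so the pilot will test its suitability for serial data. Apo batches will be used only if they pass the same pilot or the NADP pocket becomes a target, with clustering by conformation if needed.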